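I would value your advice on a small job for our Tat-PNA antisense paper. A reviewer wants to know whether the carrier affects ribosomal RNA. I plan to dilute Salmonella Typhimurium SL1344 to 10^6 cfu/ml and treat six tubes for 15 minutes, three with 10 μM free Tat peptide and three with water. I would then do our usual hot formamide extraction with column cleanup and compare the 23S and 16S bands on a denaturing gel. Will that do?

Yes, that plan is sound. Hot formamide gives shifted 23S and 16S bands when Salmonella has been treated with an intact Tat-PNA conjugate, meaning the peptide joined to a peptide nucleic acid, whether targeting or scrambled. Your six tubes receive only free peptide or water. Neither produces that shift in this strain, and there is no conjugate anywhere in the experiment, so you have no reason to change extractions.

Pair each Tat tube with a water tube from the same culture, and keep their treatment and harvest times matched. Take all six through hot formamide and the columns as you normally would. Load equal amounts of RNA, 60–100 ng per lane, on 6% polyacrylamide with 7 M urea in 1× TBE, and stain with SYBR Gold.

Read the gel in the ordinary way, comparing the position and sharpness of the bands within each pair. You should expect the Tat bands to line up with the water bands. Go ahead with hot formamide, and send the reviewer the image with all three pairs side by side.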